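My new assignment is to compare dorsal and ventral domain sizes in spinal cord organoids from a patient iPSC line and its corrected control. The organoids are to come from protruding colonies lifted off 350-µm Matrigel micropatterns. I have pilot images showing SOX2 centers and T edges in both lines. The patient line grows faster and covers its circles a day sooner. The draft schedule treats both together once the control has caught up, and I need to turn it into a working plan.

The domain comparison depends on first getting comparable protrusions, and this schedule puts that at risk. By the time the control catches up, both lines will be confluent, and full islands mostly make domes. The pilot staining does not reassure me, since domes usually have SOX2 centers and T edges as well. Simply moving both lines a day earlier could leave only the patient line full, and I might mistake a density effect for a genotype effect. I need to induce each line before it fills, at similar coverage.

I will calibrate first, because the density effect is largely qualitative and rests mainly on one line. For each of mine, I will induce at roughly 50%, 70% and 90% coverage, plus a confluent control, taking coverage as cell-covered area over island area. Protrusion frequency and height on day three will guide my choice.

For the main experiment, I will seed aggregates, using fewer cells for the faster line. I will feed the following morning and look that afternoon. Most islands must be at least about half covered and still show bare Matrigel. Any plate that is already full gets replaced by a lighter seeding.

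Next come three days of 10 µM SB431542 and 3 µM CHIR99021, with daily medium changes. I expect center-edge segregation on day two and upward growth during day three. I will score confocal side views independently of markers, separating localized protrusions on flat bases from colony-wide domes.

Then I will gently detach the protruding colonies without enzymes and grow them singly in low-attachment wells with 20 ng/mL bFGF for six days before measuring domains. Both lines stay on 350-µm islands, since 500–700 µm islands give doughnuts whose organoids have a larger ventral share.

I cannot claim that domes never make organoids, but I will log them separately so that starting shape does not confound the comparison.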